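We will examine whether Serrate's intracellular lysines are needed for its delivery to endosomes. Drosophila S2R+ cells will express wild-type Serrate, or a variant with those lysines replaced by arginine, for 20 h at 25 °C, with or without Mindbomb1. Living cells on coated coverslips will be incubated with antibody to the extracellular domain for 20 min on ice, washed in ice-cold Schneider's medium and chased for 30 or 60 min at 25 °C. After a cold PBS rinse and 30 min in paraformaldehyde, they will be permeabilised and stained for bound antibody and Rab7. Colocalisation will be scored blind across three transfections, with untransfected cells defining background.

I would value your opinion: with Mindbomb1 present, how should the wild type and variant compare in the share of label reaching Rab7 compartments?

I first wonder whether Serrate could enter the cells during labelling. Fly cells grow cooler than mammalian cells, but ice still all but stops their endocytosis, and the washes are cold too. To blur the comparison, substantial label would have to travel towards late endosomes during those 20 minutes. Any leakage should be tiny beside a 30 or 60 minute chase at 25 °C, so I can treat the starting pool as surface Serrate.

Could the variant get inside without its lysines? Bulk membrane turnover or antibody crosslinking may carry some in, but both apply to either construct. They would have to rival Mindbomb1-driven uptake to hide the difference, which seems unlikely given how strongly Serrate depends on this ligase. The cells without Mindbomb1 measure that baseline. Arginine also preserves charge and should largely preserve ligase binding while removing the ubiquitin acceptors.

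With Mindbomb1 present, I expect a clearly larger share of wild-type label in Rab7 compartments, evident at 30 minutes and probably greater at 60. The variant should remain mostly at the surface, with colocalisation near its level without Mindbomb1. That would support a requirement for the lysines in efficient Mindbomb1-driven delivery to endosomes.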